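Many biological outputs reach full size on a fraction of the available machinery, so much of that machinery can be lost before anyone notices.

Yeast, for instance, make far more of the carrier Pex7 than they need to ferry proteins into compartments called peroxisomes. A mutation that impairs this traffic can leave the microscope image normal. It shows itself once the carrier is made scarce.

In prostate cancer cells treated with an androgen blocker, knocking down the hormone's receptor slows the clumping of RNA and protein under stress. Yet the lag appears only when the stress is gentle, probably because a harsh dose overrides the receptor's contribution. In both cases, plenty disguises impairment.

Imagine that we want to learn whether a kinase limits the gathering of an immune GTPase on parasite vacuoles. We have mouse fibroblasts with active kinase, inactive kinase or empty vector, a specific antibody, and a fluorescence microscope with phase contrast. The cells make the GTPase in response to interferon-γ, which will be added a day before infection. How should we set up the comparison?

Whenever the experimenter sets the supply of the thing being inhibited, it is possible to provide so much that inhibition stops showing. Interferon is both a stimulus, like the stress, and a control on abundance, like the carrier level. Choosing the dose for handsome pictures would probably let the GTPase outnumber the kinase, making an effective regulator seem idle.

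The routine 200 U/ml can hide reduced loading, and so can merely counting positive vacuoles. Begin with 0, 0.1, 0.3, 1, 3, 30 and 200 U/ml in control cells. Compare the three lines at doses where loading is still increasing, plus the routine one. Limited evidence favours about 0.3 U/ml, but let your own curve decide. Check that GTPase expression matches, find 20–40 vacuoles per condition by phase contrast, and record each one's fluorescence above background.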